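Dear colleague,

Staining for the marker O4 is meant to show which rat fat cells have been reprogrammed into myelin-forming cells. Yet a single factor, Sox10, switches it on without full conversion, so the count comes out too high. A marker trusted in nervous tissue means less in unfamiliar cells, and only controls in those cells reveal it.

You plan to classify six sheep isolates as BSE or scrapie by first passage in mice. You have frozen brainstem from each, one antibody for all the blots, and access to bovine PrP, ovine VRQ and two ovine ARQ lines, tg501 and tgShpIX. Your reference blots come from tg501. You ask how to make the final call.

Notice that your standards come from one host and your answers may come from others. Whenever a signature travels like that, things never examined alongside it may share it. Band size would be your O4, and each recipient a new starting cell. Calling every 21K brain scrapie could lose a BSE case, while calling every 19K brain BSE could invent one.

Both errors are possible with goat isolates. Reference BSE gives occasional 21K brains in tgShpIX but only 19K in tg501, despite identical PrP. Scrapie can give 19K, probably through selection of a minor component. Suspect the same of sheep material, and run sheep BSE and scrapie references in every line to find out.

Changing stains helps the cell biologist, but you need to compare hosts. Test each homogenate in ARQ, VRQ and bovine PrP mice, and blot every positive brain individually. Multiply the fraction positive by a score that falls with longer survival. If your references bear it out, flag isolates scoring lowest in VRQ mice, and report conflicts with the blots as inconclusive.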